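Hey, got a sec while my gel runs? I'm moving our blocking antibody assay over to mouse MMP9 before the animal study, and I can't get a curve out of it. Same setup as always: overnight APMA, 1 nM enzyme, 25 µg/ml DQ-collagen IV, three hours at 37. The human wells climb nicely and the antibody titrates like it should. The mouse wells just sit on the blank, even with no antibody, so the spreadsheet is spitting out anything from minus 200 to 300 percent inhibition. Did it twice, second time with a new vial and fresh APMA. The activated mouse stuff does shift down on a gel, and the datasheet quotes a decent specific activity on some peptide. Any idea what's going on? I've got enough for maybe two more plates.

My bet is the substrate: your mouse MMP9 is probably active but cuts DQ-collagen IV too poorly to register at 1 nM. That reagent is human collagen, and the mouse enzyme, only about 75% identical to the human one, can sit on the blank with it while cutting gelatin and peptides well. The reason isn't clear, so confirm it with your own reagents, but plan on moving to DQ-gelatin. The wild percentages just come from dividing by a nearly zero control signal, and say nothing about your antibody.

The runner-up is activity lost during overnight APMA, since a gel shift only shows processing. Less likely, the enzyme is sticking to plastic, so make sure there's 0.05% Brij-35 in the dilutions.

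Here's how I'd spend the two plates:

1. Use part of the first for diagnosis. Run mouse enzyme at 0.3, 1 and 3 nM on DQ-gelatin at 25 µg/ml, and at 1 nM on collagen IV. Add the datasheet peptide at about 10 µM if you have it. Compare overnight activation with two hours in 1 mM APMA, or the datasheet conditions. Include substrate blanks and human enzyme, at 0.25 nM on gelatin and 1 nM on collagen IV. Read every few minutes for three hours, though gelatin should rise within 30 minutes.
2. Use the second for the antibody, on whichever substrate gives a clean linear rate well above the blank, most likely gelatin. Preincubate for 30 to 60 minutes with eight to ten threefold dilutions, and include no-antibody, isotype and 20 mM EDTA controls. Fit initial slopes, and use the lowest workable enzyme concentration so it doesn't limit your IC50.

If gelatin or peptide works and collagen IV stays flat, switch substrates and rerun the human enzyme on the same one for comparison. That wouldn't tell you whether MMP9 cuts the mouse's own collagen IV in vivo. If only the shorter activation works, overnight was too harsh. If the mouse enzyme fails on everything, save the second plate and ask for a different lot.

Before the animals, confirm that the antibody binds mouse MMP9, since many human blockers don't cross-react. A quick ELISA will tell you. Also, an antibody that blocks activation or protein substrate binding can look inactive on a small peptide, so don't reject it on that alone.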